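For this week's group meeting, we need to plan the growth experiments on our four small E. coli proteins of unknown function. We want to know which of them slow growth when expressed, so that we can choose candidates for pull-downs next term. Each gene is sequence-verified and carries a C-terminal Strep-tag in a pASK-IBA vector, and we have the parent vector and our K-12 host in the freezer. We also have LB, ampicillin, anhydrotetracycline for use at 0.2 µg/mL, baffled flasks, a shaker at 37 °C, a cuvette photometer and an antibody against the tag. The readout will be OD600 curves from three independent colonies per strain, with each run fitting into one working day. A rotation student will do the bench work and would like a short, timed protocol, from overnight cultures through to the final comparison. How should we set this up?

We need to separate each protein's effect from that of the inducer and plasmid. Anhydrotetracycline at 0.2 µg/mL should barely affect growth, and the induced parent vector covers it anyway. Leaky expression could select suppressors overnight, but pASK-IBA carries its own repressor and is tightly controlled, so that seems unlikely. The parent is only a useful baseline while it grows normally, however, so we should ask whether our schedule could harm it. One fact here had to be discovered by growing such strains, since logic would not reveal it. Inducing at inoculation can inhibit cells carrying no insert, making toxic constructs look unremarkable. Waiting until OD600 0.5 appears to avoid this, although support is thin and fewer doublings remain.

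The student should run one colony per strain on each of three days, starting overnights in LB with ampicillin at 17:00. At 8:30, cultures are diluted to 0.05 and shaken at 37 °C. On reaching 0.5, around 10:15, each is divided between 0.2 µg/mL inducer and solvent, then read every thirty minutes for four hours within the photometer's linear range.

We first check that induction left the parent's curve unchanged, repeating with less inducer otherwise. Proteins go forward if induction consistently costs them more doublings over two hours than it costs the parent.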